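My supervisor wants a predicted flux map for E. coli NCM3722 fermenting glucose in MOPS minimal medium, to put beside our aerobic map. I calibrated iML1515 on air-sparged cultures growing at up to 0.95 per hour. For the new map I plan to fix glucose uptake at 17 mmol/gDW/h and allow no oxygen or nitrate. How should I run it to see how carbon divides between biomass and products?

Begin by replacing both ATP maintenance parameters. Together they come to around 70 mmol/gDW/h in rapid aerobic growth, probably partly because models overrate respiration. During fermentation the total stays near 20 across growth rates. Your calibration would therefore divert too much carbon from biomass into products.

Lower the biomass reaction's maintenance term to about zero, adjusting ATP, water, ADP, phosphate and protons together while retaining building-block ATP. Set the maintenance reaction's lower bound to 20, and explore nearby values for both. Published evidence is mixed, so measure acetate, ethanol and formate to verify the map.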